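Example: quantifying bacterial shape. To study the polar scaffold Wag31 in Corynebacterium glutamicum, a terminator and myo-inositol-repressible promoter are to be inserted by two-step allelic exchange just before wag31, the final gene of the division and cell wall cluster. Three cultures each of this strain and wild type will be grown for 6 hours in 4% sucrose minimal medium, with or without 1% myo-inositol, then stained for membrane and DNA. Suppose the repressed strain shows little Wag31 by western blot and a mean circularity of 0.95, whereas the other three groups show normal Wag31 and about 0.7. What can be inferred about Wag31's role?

Let's follow Wag31 from its gene to the circularity value. The terminator stops transcription arriving from the cluster, so the message now comes from our inserted promoter. Adding myo-inositol shuts that down, and the existing protein is diluted by growth or degraded. Six hours allows roughly two or three doublings, enough for a four- to eightfold fall by dilution alone, and the blot confirms that little remains. With less scaffold at the poles, we expect polar elongation to falter while the cells continue to make wall and divide, leaving them rounder.

Could the cassette, or a mutation picked up during construction, produce that shape instead? The engineered strain without myo-inositol carries exactly the same DNA, yet has normal Wag31 and normal shape. A hidden defect would have to appear only on adding myo-inositol. The obvious route would be repression of a downstream gene on the same transcript, but wag31 is last in the cluster, and the upstream genes keep their own transcription. That leaves little room for this explanation. Myo-inositol itself is also cleared, because wild type stays rod-shaped in it.

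Next we follow the cells through staining and outlining. Could we be mistaking rods seen end-on, or short newborn cells, for round ones? All four groups are handled alike, and such cells would have to dominate just one group to shift its mean from 0.7 to 0.95. A rod about three times as long as it is wide scores roughly 0.7, whereas 0.95 is nearly circular, so the change far exceeds ordinary outlining error.

We can infer that Wag31 is required to maintain the rod shape of C. glutamicum under these conditions, and that depleting it makes cells nearly spherical. This fits a role in organising polar wall growth, although showing that mechanism directly would require imaging where new wall is inserted.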